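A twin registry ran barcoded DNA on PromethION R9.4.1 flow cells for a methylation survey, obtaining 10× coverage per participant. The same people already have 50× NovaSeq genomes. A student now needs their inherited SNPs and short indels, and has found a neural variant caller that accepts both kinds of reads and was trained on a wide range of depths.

**Which reads should the student use?**

The student should use NovaSeq reads alone. Sparse Nanopore reads introduce conflicting alleles in repeats and can multiply errors, particularly for indels, despite the training.

**When would combining pay?**

It pays below roughly 15× Illumina, or for SNPs and duplications with both platforms near 30×. At 50× Illumina, expect no overall gain.

**Is that certain?**

No, the evidence across labs is mixed. Test an unseen truth sample at these depths, and combine only if (1 − joint F1)/(1 − Illumina F1) falls below one for each variant type needed.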